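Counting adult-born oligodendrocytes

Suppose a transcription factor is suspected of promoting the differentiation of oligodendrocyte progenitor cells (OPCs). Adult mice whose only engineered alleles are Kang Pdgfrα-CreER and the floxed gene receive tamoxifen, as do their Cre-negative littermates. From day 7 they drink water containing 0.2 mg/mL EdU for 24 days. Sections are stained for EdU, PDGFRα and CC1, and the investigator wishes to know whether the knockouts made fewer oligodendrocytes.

A direct count answers this question. Concern about the Kang driver applies to its pairing with Tau-mGFP, where limited evidence points to widespread labeling that obscures individual cells. These mice carry no reporter, so the efficient driver remains the right choice.

Verify gene deletion and confirm that nearly all PDGFRα-positive cells contain EdU in both groups. Count EdU-positive, CC1-positive cells in matched regions, divide by the area sampled, and compare genotypes using one value per mouse. Measure OPC density too, since fewer progenitors could also explain fewer new oligodendrocytes.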